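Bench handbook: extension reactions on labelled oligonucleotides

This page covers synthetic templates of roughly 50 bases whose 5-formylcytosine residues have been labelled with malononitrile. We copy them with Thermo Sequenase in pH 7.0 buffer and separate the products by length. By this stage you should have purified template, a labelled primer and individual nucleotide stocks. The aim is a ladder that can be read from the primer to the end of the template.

Most people would add extra dATP, since the adduct is known to read as T. Here, however, A insertion stalls the polymerase.

1. Use only 37.5 µM dATP, so fewer strands receive A.
2. Supply 150 µM dGTP, because G competes for that site and permits cleaner read-through.
3. Include 75 µM each of dCTP and dTTP for ordinary copying.
4. Check a terminator-free lane, because experience with this mix is limited. If strong pausing persists, decrease dATP relative to dGTP, backing off if new stops appear.
5. Avoid this mix in C-to-T assays, whose signal requires A.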